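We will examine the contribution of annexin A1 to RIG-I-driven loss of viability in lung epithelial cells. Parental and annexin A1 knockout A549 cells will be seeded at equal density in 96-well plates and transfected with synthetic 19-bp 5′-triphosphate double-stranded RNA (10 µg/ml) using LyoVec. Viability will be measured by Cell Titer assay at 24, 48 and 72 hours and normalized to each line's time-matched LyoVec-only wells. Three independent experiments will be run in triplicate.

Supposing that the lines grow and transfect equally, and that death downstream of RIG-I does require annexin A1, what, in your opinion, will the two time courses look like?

I'll start with what separates a treated well from its LyoVec-only reference. It receives a substantial dose of RNA as well as a RIG-I stimulus, so any toxicity of the RNA complexes, or activation of another sensor, would not cancel on normalization. Could that kill both lines enough to hide their difference? A 19-bp duplex is too short to activate MDA5, TLR3 or PKR efficiently, and A549 cells have little functional TLR7 or TLR8. Although 10 µg/ml is high, a short duplex is not very toxic in itself, and matched LyoVec accounts for much of the lipid burden. I'd expect a small shared loss at most. The same duplex without its triphosphate would measure it.

The reference wells also keep growing, and Cell Titer reports metabolically active cell mass. Equal basal growth cancels, but interferon-induced slowing occurs only in treated wells. If the knockout retains some interferon signalling, it could slip below 100% without dying. To erase the separation, though, that slowing would have to rival the parental line's slowing and death combined, which seems unlikely. I'd seed so that controls remain subconfluent at 72 hours, and use a direct death marker before translating the percentages into cells killed.

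On your assumptions, I expect the curves to start close together and then separate. Parental cells should show little or modest loss at 24 hours, with a clearer decline at 48 and 72 hours. Because this short duplex is a moderate agonist, I'd expect partial loss, very roughly to 50–75% of control by the end. The knockout should stay near its LyoVec-only level, perhaps dipping slightly, and remain clearly above the parental line at the later times.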